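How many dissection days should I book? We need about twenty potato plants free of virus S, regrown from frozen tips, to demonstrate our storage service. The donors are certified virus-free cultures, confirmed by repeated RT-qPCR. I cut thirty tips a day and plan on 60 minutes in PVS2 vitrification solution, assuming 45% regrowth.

You're counting every survivor of a protective treatment as clean, which can be a costly assumption. Conditions kind to healthy cells probably save infected ones too. When freezing has to eliminate virus S, the exposure must be stretched until only about 3–5% of tips regrow, and you could be cutting for about forty days.

But carryover requires infected cells in the starting material, and your donors have none. Every shoot counts, so schedule from regrowth alone. Twenty divided by 0.45 is about 45 tips. Book two days, cut sixty and keep your 60 minutes, which should give you around 27 plants.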